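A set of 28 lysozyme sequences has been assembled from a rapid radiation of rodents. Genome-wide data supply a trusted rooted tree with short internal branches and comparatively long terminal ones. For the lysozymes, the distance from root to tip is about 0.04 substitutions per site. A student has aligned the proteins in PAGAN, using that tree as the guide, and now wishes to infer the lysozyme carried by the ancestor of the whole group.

Modern sequences arise as substitutions, insertions and deletions accumulate along branches. For length L, root-to-tip distance h and r indels per substitution, each lineage accumulates about L × h substitutions and L × h × r indels. Indels create the need for gaps, and substitutions erase the similarity that locates them.

With L = 130, h = 1 and r = 0.05, six or seven indels per lineage must be placed amid heavily altered sequence. Homologous residues then get split between columns, probably inflating the ancestor. On star-like trees that deep, a correct guide tree can, for unknown reasons, worsen PAGAN or Clustal Omega roots, and MAFFT L-INS-i or E-INS-i is preferable.

Here, however, h = 0.04. The same calculation gives about five substitutions and a quarter of an indel per lineage. The rare gaps sit between almost identical flanks, so aligners should largely agree.

The student should therefore keep the guided PAGAN alignment. She can run marginal reconstruction with likelihood-based indel inference on it, untrimmed, using the trusted tree, and read off the root.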